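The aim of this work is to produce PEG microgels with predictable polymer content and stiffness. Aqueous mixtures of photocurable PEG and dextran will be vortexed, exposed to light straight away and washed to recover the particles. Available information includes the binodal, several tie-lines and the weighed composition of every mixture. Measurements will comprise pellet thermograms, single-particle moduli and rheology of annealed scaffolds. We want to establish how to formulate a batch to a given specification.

The natural first move is to assign each droplet the PEG-rich composition at the end of its tie-line. That value holds at equilibrium, but vigorous mixing seems to partly even out the phases before the light fixes them. Pellet content consequently follows overall PEG concentration, P, roughly linearly, and endpoints can predict absent differences or the wrong ranking. P will therefore be our main design variable.

First, we will span at least a twofold range, using 2.2, 3.2, 4.2 and 5.3 wt%, since content changes proportionally less than P. The diagram will serve to select dextran levels safely within the two-phase region, with the dextran-rich phase the larger.

Second, we will record each dextran-rich to PEG-rich volume ratio as VR = [(Pt − P)/(P − Pb)] × (1.0/1.1). Pt and Pb denote PEG in the PEG-rich and dextran-rich phases, and the last factor is their approximate density ratio. Extra batches will vary dextran at constant P to separate the two predictors.

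Third, the interval before curing will be brief and uniform. Lengthy standing raises polymer content and can eventually eliminate most of the yield.

Fourth, washed, swollen pellets will be packed by one procedure. We will divide mass lost between about 350 and 425 °C by wet mass, regress this fraction on P with an intercept, and interpolate to the specification. Water between particles makes this fraction lower than the concentration within a microgel.

Fifth, we will compare a pair of batches matched in P but on separate tie-lines. They should agree, and a difference following the endpoints would suggest a process closer to equilibrium.

Finally, modulus will be regressed on P and VR, with positive and negative slopes expected respectively. Whole formulations will be held out to test predictions. Individual particles scatter widely, so scaffold rheology must confirm the trends.

The mechanism has not been measured directly, and support extends only to one polymer pair at 2.2–5.3% PEG and roughly 22–39% dextran. We will recalibrate beyond that range and will not assume the fit applies to pre-equilibrated phases, microfluidic droplets or slow gelation.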